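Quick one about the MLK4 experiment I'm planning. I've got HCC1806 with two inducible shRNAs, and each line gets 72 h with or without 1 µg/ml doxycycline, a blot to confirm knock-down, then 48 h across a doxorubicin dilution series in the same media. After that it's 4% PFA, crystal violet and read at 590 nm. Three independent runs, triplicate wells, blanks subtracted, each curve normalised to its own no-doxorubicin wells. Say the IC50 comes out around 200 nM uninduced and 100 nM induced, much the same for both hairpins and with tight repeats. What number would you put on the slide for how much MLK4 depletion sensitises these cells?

Your induced wells differ from the uninduced ones in two ways: they have less MLK4, and they have spent five days in doxycycline. Normalising each curve removes any simple effect on cell number, but would not cancel a change in doxorubicin sensitivity. Agreement between hairpins argues against off-target silencing, though it cannot exclude a doxycycline effect, since both share that exposure.

Doxycycline can inhibit mitochondrial translation, so the concern is reasonable. However, 1 µg/ml is only about 2 µM, a routine induction dose at which effects are generally mild, while marked toxicity usually takes several times more. To explain your result, it would have to halve the doxorubicin IC50 on its own. A small contribution is possible, but one that large is unlikely.

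The induced cells might also grow more slowly, which can shift an endpoint IC50. With doxorubicin, though, fewer divisions usually make cells look more resistant, so this would tend to understate your effect. Your raw no-doxorubicin readings will show whether growth differed much.

I would put about twofold on the slide, worded as "Inducing MLK4 knock-down lowers the doxorubicin IC50 from about 200 to 100 nM with two independent shRNAs", and state that the comparison is with and without doxycycline. Before publication, run parental or non-targeting cells the same way. I expect little shift there, but if one appears, divide your twofold by it.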